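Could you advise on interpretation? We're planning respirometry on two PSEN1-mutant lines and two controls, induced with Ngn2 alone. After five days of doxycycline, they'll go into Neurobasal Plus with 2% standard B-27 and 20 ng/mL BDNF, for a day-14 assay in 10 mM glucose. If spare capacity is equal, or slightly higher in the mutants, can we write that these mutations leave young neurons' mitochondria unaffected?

That sentence would cover far more circumstances than the one mild setting you'd have sampled. An effect that depends on some cue or pressure is underestimated whenever the setup leaves it out. Behavioural researchers meet this with mouse pups, which can seem uninterested in their mother on fresh bedding, probably because they freeze without the smell of home.

In your case, the absent ingredient is probably oxidative stress. Standard B-27 supplies several antioxidants, and your cells would also be quite immature. You might give vulnerable mitochondria a clean bill of health.

Presenilin-mutant neurons can match or slightly exceed controls in antioxidant-rich medium, yet lose spare capacity with less protection. Make 2% B-27 minus antioxidants your primary condition for all four lines from day 5, and leave the glucose as it is. Add a day-20 assay, because Ngn2 alone can take that long, although co-inducing miR-9/9* and miR-124 can bring the deficit forward to day 12. Other labs have had mixed outcomes, so test this against parallel wells in your present medium. If a gap appears only after withdrawal, with comparable cell counts and maturation, describe it as vulnerability under reduced antioxidant support.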